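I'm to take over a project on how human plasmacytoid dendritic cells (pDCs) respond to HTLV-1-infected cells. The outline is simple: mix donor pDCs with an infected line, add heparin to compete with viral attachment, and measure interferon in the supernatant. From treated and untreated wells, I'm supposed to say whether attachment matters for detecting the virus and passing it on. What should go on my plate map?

I can't presume heparin inhibits here. At 50 U/mL it boosts pDC contacts and interferon, yet transmission doesn't detectably move. Nobody has established why. Interferon alone therefore can't answer both questions.

I need donor-matched wells with and without heparin, plus a parallel reporter T-cell assay. The envelope's receptor-binding domain goes into both, because it does inhibit. I'll add TLR7 agonist wells, with and without heparin, to catch direct effects on pDCs.

I'll accept blocked detection only if interferon falls and the agonist response holds, and blocked transmission only if the reporter signal falls.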